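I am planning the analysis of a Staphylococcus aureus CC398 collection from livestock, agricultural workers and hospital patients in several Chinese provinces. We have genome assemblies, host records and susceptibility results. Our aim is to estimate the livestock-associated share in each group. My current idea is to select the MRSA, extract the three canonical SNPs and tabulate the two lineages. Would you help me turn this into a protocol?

Keep the susceptible isolates and allow for three lineages. Besides classic livestock and human-associated CC398, China has a regional animal clade that the SNPs label human. It includes pig MRSA but is mostly methicillin-susceptible, so your design would mislabel it and discard its best references.

1. Build a recombination-masked core-genome tree from the whole collection plus international references. Good coverage of Chinese animals matters most.
2. Locate the classic clade with the SNPs, expecting tet(M) in most members.
3. Overlay host, SCCmec, resistance genes, scn, chp and sak.
4. Among the remaining supported clades, score animal clusters lacking a complete immune evasion cluster as regional livestock, with tet(L) as supporting evidence. Score human clusters that generally retain those immune evasion genes as human-associated. Leave others unresolved.
5. Derive markers from contemporaneous farm and hospital collections, requiring at least 70% of both isolates and sequence types in one setting and under 30% of both in the other.

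Check that hosts and genes agree before tabulating. Existing farm data are sparse, so examine each province separately.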